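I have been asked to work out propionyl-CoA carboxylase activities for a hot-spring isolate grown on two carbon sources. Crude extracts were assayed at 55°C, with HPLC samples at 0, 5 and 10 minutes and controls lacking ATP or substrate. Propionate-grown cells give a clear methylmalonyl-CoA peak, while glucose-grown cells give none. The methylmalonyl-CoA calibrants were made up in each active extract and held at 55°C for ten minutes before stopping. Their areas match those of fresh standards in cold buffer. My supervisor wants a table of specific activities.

Those calibrants spent ten minutes in active extract at 55°C and came out undiminished. A missing peak in a hot lysate would ordinarily make me wonder whether the thioester was hydrolyzing as fast as it formed, which would send me after free methylmalonate. Here the product survives the whole assay in both extracts, so peak area is a fair measure of production. I can use the chromatograms I have.

First, I will identify the product by the standard's retention time and integrate it at 260 nm, using the same baseline rules throughout and making sure it is resolved from propionyl-CoA.

Second, I will fit area against concentration for the calibrants and convert each sample to nanomoles per reaction, allowing for dilution by the stop solution.

Third, I will plot amount against time and subtract any slope in the controls. The increase should require both ATP and propionyl-CoA. If the ten-minute point falls below the line because substrate is running low, I will repeat that assay with less extract.

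Fourth, I will divide the net slope by the milligrams of protein in the reaction. That gives nanomoles per minute per milligram, which I will report with the spread among whatever independent extracts we have.

Fifth, I will enter the glucose-grown sample as below detection. Its upper bound is the smallest amount I can reliably detect, divided by ten minutes and by the protein added. Lower expression on glucose is a reasonable reading. Before saying so, I will mix the two extracts and see whether the active one keeps its rate, since an inhibitor could also give a blank.

The table will list the carbon source, the specific activity or its upper bound, and the assay temperature, with a footnote describing how the calibrants were prepared.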